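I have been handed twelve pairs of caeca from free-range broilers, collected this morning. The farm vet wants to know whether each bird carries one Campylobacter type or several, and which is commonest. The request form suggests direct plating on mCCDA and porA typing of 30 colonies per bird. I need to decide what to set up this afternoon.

What would 30 matches tell me? They would describe the colonies I could pick, without establishing dominance or capping other types in the bird, or even on the agar. Skipping enrichment does not change that: a co-dominant type can grow and still escape every pick. So I will mix each sample and freeze half before plating the rest. After saving isolates, I will collect all remaining growth, including merged areas. Both portions go for deep porA amplicon sequencing. I will rank types from the uncultured half, allowing for PCR bias, and judge culturability from the sweep.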